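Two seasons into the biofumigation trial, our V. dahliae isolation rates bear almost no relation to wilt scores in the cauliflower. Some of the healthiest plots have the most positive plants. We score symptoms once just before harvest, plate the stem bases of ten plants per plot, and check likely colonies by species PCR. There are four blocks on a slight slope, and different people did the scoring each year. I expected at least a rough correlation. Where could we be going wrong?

My first suspicion is that the fungus you're counting isn't the one causing the wilt. Cauliflower wilt is often due to V. longisporum, which V. dahliae primers may miss or misidentify, depending on the assay and lineage. Healthy cauliflower can also carry V. isaacii, a lookalike that can protect against wilt. If your primers are Df/Dr, both species and another lookalike, Gibellulopsis nigrescens, can give the same band as V. dahliae, though this may depend on reaction conditions. Check what your primers were validated against, then examine about ten isolates each from healthy and wilted plots, including PCR negatives. Conidia around 7 to 9 µm long suggest V. longisporum, against 4 to 6 µm for V. dahliae, yellow pigment suggests the V. isaacii group, and chlamydospores alone suggest G. nigrescens. Confirm by comparing ITS sequences with authenticated references, plus a multiplex PCR with A1f/A1r for V. longisporum, which ITS can miss.

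Next comes sampling. Presence at the stem base says little about severity, and ten plants give a margin of about 30 percentage points at 50% incidence. Score and plate the same 20 to 30 tagged plants, adding petioles and a vascular browning score. Use qPCR if nearly all are positive.

Scoring and slope could also hide a relationship. You can check this today by plotting each year separately, marked by block, treatment and slope position. Next season, score three or four times, blind to treatment, using a shared photo scale, since late senescence mimics wilt.

If wilt follows the slope or affected plants have clean vessels, dig some up and look for clubroot, root fly or waterlogging.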